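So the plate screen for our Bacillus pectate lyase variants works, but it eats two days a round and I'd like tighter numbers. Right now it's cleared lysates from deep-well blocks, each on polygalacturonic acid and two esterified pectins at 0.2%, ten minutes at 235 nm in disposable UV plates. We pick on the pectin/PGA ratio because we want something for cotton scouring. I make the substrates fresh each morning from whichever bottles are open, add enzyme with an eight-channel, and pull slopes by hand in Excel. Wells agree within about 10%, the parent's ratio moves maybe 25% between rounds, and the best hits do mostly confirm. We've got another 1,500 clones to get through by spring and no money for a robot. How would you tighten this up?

I'd start with the substrates. Using whichever bottles are open is the likeliest source of that 25%, because pectin lots differ in esterification and chain length, and both can move your ratio. Reserve one lot of each for the whole campaign, make a single large batch at 0.4 to 0.5% in water, and freeze it in one-day aliquots. Bring the PGA to about neutral to dissolve it, but keep the pectins near pH 4 to 5, since alkali strips their esters. Add buffer and a fixed amount of calcium just before use. After one comparison of thawed against fresh, the morning preparation is gone.

Next, grow four to six parent wells and two empty-vector wells in every block, and express each clone's blank-corrected ratio relative to that plate's parent median. An aliquot of one frozen parent lysate on each plate will separate assay drift from growth differences.

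Replace the hand-picked slopes with a script or Excel template that fits a fixed early window and flags curvature, excessive absorbance and rates near background. Set a minimum PGA rate, or nearly dead clones will give spectacular ratios. Plot pectin rate against PGA rate too, since for scouring you want a real gain on pectin.

For speed, screen once on PGA and just the more informative pectin, saving the other for confirmation. At 88 clones per block, you have about 18 blocks and 36 assay plates left. Try truncating your existing traces to three to five minutes, and shorten the read if the rankings hold. Staggering cultures so that one batch grows while you read another will help too, and the eight-channel is fine at this scale.

Finally, regrow the top 3 to 5% in triplicate and assay on all three substrates, at 0.02% as well as 0.2%. Esterification can change Km much more than Vmax, so concentrated substrate may hide differences between hits. Try the best few on greige cotton at process pH and temperature. I wouldn't chase the 10% between wells, which is respectable for lysates when the hits confirm.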